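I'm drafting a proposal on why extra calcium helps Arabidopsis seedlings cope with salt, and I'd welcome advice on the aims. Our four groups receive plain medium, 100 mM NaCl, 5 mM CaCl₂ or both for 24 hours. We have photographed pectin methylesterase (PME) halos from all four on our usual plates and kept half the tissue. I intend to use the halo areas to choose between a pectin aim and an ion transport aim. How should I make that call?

Those photographs could make you drop pectin for the wrong reason. Salt apparently boosts the activity of PME without changing its quantity, and calcium can oppose that boost. Your extracts left their treatment ions behind, so all four groups may look the same.

Recreate the four treatments in the agarose. Use 500 mM KCl, with no NaCl, to prepare at least three independent extracts. Distribute each across gels supplemented with water, 100 mM NaCl, 5 mM CaCl₂ or both salts. Keep volumes equal, load 5 µg protein, and give every gel a boiled control. Stain with ruthenium red after overnight incubation at 37°C, then judge each extract against its own water plate.

Use the remaining tissue to see whether the plants agree. Boil 2–3 mg of alcohol-insoluble residue twice for an hour in 250 µL water, pool the liquid, and blot 5 µg sugar with 2F4 and LM18 to detect de-esterified pectin.

Write the pectin aim if salt raises both readouts and calcium restrains them. Whether this explains the protection will still need testing.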